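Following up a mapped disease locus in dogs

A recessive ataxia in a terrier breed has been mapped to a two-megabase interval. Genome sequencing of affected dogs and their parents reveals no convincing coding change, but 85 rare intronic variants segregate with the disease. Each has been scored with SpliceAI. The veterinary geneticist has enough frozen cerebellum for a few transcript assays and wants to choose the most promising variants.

Selection should include a search by position, because a disrupted branchpoint may score low or zero in SpliceAI. Even a generous threshold can therefore discard the cause.

Intersect all 85 variants with any available canine branchpoint maps, experimental and predicted, covering 3–100 nucleotides upstream of acceptors. Lacking maps, search for the consensus 15–40 nucleotides upstream. Keep substitutions and deletions affecting the branchpoint or the two preceding bases in the transcript. Give priority to loss of the whole motif and changes at the branchpoint or its −2 position, especially where the intron has no alternative site. Poor conservation is no reason for rejection.

Next, flag every new acceptor dinucleotide between a branchpoint and its natural acceptor, regardless of strength. Allocate tissue to both groups alongside the high scorers, without reordering them by SpliceAI, and assay for exon skipping and intron retention.

These rules come from human genetics, and the consensus fallback is unvalidated. Check the procedure on published variants, and compare each candidate's splicing with that in unaffected dogs.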